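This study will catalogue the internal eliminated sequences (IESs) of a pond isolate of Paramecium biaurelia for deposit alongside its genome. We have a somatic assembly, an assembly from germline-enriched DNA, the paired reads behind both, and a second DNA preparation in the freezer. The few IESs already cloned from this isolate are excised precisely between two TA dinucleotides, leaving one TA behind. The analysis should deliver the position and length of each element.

The catalogue will not be finalized until rejected insertions and sites found only by reads have been tested as tandem pairs. An aligner cannot anchor on a few retained bases between two IESs, so it reports one insertion. Cutting at the outermost TAs then removes the spacer and a TA that the soma keeps, and a junction filter generally discards both elements.

1. We will realign each insertion, try all equivalent gap placements, and accept it if one TA-bounded deletion restores the somatic sequence. Every failure will be saved.
2. We will independently map germline reads to the somatic assembly and locate excesses of alignment ends. TA will not be required, so its frequency can serve as a check. Nearly all sites should have one.
3. We will intersect the lists. At each read-only site, we will retrieve the rejected insertion or reassemble locally.
4. For these sites and the other rejects, we will seek two nearby TAs at the somatic junction, then the same TAs and spacer inside the germline segment. Spacers may range from one base to the shortest spacing our aligner reliably resolves.
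5. We will record two IESs if both parts are TA-bounded, both reach the minimum size in our confident set (about 26 bp, counting one TA), their lengths sum to the net insertion, and removing both restores the somatic sequence exactly. Ambiguous splits will be flagged.
6. Because AT-rich DNA invites chance matches, we will require reads spanning the spacer and outer junctions. We will also amplify and sequence a sample of discordant sites from the second preparation.

The first pass probably misses a few percent of IESs, but the frequency of pairs is unknown and splitting has not been benchmarked. We will estimate sensitivity from the cloned IESs, recognizing that they may include no pairs. Nested elements will be scored separately, as they require excision intermediates or a line retaining the outer element.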